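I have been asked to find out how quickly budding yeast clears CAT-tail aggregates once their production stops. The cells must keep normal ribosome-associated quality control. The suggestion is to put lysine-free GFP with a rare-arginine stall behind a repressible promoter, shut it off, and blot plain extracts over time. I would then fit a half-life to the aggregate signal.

I need aggregates at time zero, and this GFP will show only tails. I'll try lysine-free, triple-HA Protein A ZZ followed by a hammerhead ribozyme and in-frame GFP, with no stop between. It gives an aggregate-like smear, though the evidence is limited to a little gel migration data. Nobody knows why the designs differ, so I'll copy all of it instead of swapping only the protein. I'll clear lysates gently and blot up to the wells. The time course waits until I see a smear there that vanishes in rqc2Δ cells.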